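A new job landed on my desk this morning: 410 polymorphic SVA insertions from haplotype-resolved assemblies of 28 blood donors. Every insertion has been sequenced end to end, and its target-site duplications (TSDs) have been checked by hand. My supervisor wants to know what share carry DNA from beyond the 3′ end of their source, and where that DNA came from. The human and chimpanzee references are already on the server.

My first instinct is to keep segments over 30 bp that map once, but both filters would discard real transductions. The shortest are around 9 bp, often nothing more than the source's TSD, and longer ones may map repeatedly because siblings in the reference carry them too. Our boundaries and base accuracy are good enough to recover both kinds.

1. I will align each insertion to its subfamily consensus and save all non-SVA sequence before the downstream TSD, except poly(A). Lone substitutions in tails are common and don't count. I won't demand an internal tail or second polyadenylation signal. Repeats stay unmasked, since I expect them in half or more of the transductions.

2. I will map the longer segments and examine every strong hit. One followed by poly(A), or sitting with an SVA inside a single TSD pair, is probably a sibling. The origin has neither feature and is usually in chimpanzee. Composite segments get mapped in pieces but counted once.

3. Upstream of each origin, I will seek a source SVA in the references and our own catalogue, confirming it by finding its TSD in the segment. A clear origin is enough, because the source may be rare or lost.

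4. Short segments cannot be placed genome-wide, so I will pick candidate parents by subfamily and shared variants and align the entire insertion to them with their flanks. A call needs the extra bases to match immediately after the parent's tail, starting with the parent's TSD, which I must keep distinct from the new insertion's. The rest are unresolved.

5. I will group insertions sharing a segment and check that they lead to one origin.

The false-positive rate for short calls isn't established. I can estimate chance matches as N/4^k for N parents and k bases, but that flatters A-rich segments, so unrelated SVA flanks will set my shortest trusted match. My supervisor gets the rate both with and without short calls.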